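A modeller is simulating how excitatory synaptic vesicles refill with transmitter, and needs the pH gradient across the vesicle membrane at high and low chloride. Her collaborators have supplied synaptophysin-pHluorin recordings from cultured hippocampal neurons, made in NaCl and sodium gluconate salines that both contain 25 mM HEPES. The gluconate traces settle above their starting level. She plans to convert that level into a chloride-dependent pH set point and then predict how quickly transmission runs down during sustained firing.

Start with what produces the signal. The fluorescent fraction of the probe is f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))). Fusion moves it from pH 5.6 to 7.3. If all of it is retrieved and settles at fraction q, the normalised plateau is P = [q − f(5.6)]/[f(7.3) − f(5.6)]. Thus q ≈ 0.010 + 0.648P, and pH = 7.09 − log10(1/q − 1)/1.35. A plateau of one tenth implies about pH 6.3, provided an acid rinse shows it is internal.

Next consider what produces that pH. Delivering n protons per unit volume against mean buffer capacity β lowers pH by n/β. With chloride present, pumping continues to the resting pH. Without chloride, charge compensation is thought to fail, capping n. The endpoint then depends on β, so matching HEPES between baths cannot cancel its influence.

This mechanism is inferred from sparse evidence, so test its prediction. Obtain recordings in chloride, gluconate and non-buffering methanesulfonate at both 5 and 25 mM HEPES. Extract acidification rates from the fluorescence protected during a pH 5.25 quench immediately after stimulation.

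If lowering HEPES or using methanesulfonate removes P but slowing persists, model a chloride-dependent rate and explicit luminal buffering. A fixed set point would build the saline recipe into the rundown prediction.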